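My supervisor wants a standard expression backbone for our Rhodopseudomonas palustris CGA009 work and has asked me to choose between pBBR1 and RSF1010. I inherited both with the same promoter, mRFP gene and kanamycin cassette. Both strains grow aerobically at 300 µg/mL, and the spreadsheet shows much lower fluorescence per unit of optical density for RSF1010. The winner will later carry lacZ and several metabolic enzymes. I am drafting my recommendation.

A quick verdict for pBBR1 could blame the origin for a failure of selection, then pass that failure on to our enzyme work. With kanamycin, CGA009 keeps pBBR1-mRFP well, but RSF1010-mRFP and pBBR1-lacZ can both average less than a copy per chromosome. With gentamicin, expect multiple copies of all three. My starting recommendation is therefore gentamicin at 300 µg/mL, with the origin still undecided.

First, I need to see what each antibiotic does to cells without a plasmid. I'll follow treated wild type under our assay conditions until growth halts, then spread it on plain plates and wait ten days. Slow arrest and recovery count against a drug, although weak killing is not a proven explanation for plasmid loss.

Second, I'll place a terminator between the resistance cassette and the reporter, so that swapping markers is less likely to change the signal through read-through.

Third, I'll make both origins with both markers and include the cargo we really intend to use. Each enzyme needs its own pilot.

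Fourth comes the measurement that settles it. I'll run marker and dxs qPCR on total DNA from mid-exponential cultures, with standard curves between 90 and 110% efficiency. Plasmids per chromosome equals marker copies over dxs copies. A value under one means poor maintenance, however healthy the flask looks.

Fifth, I'll count nonfluorescent cells by flow cytometry across separate transformants and thawed stocks. A dark minority can remain even with good maintenance.

Sixth, I'll redo this phototrophically, reading expression by RT-qPCR because mRFP requires oxygen. The aerobic ranking is not guaranteed there.

For any failing construct, I'll try another marker before more antibiotic, or integrate into the native plasmid and check segregation. Kanamycin can stay wherever it passes.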